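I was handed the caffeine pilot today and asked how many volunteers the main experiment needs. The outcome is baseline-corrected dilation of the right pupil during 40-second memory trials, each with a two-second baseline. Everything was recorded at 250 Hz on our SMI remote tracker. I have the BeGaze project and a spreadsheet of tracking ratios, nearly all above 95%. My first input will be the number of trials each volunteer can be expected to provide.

If I took those ratios as the yield, I could overestimate good trials and recruit too few people. SMI doesn't charge blink time as loss, and apparently nothing stops a long dropout from being called a blink. Even 98% could leave me short of over a third of the right eye's samples.

So I need raw times, diameters and labels for both eyes. Before filling anything in, I'll count the right eye's positive, non-blink samples, dividing by 250 for seconds and then by 40 for coverage. Any blink above 5,000 ms will disqualify a trial, and coverage will show me where smaller gaps pile up.

My outcome also depends on baselines, so each needs 200 valid samples and no blink above 500 ms. Then I'll strip 100 ms from each side of blinks, clean, and recount.

The surviving trials will supply my yield and variance for the power calculation. Losing a third or more wouldn't surprise me, but the evidence is too narrow to borrow a rate. I'll plot coverage against ratio and inspect mismatched traces before fixing my cutoffs.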